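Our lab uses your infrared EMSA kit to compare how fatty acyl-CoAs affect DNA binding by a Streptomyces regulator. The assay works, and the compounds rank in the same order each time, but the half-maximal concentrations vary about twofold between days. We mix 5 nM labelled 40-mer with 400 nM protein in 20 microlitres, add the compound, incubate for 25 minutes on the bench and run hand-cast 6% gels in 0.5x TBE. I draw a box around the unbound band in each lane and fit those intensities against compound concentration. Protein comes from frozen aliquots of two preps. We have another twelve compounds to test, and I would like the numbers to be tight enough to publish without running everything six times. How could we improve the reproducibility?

My best bet is variation in active protein. At 400 nM against 5 nM probe, the compound may have to occupy a large excess of regulator before DNA is released, so the midpoint tracks protein activity. Pool the preps or choose one, freeze single-use aliquots, and titrate to find the concentration giving 70 to 80% binding. Use that throughout, lowering the probe to 1 nM if needed.

Next, box both bands, the well and any smear, subtract local background and divide each by the total in the no-protein lane. Include no-protein and no-compound lanes on every gel. If the wells are clear, totals hold steady and lost complex accounts for the freed probe, fit fraction bound, which corrects for loading. If the probe comes from well or missing signal instead, the compound may be preventing precipitation with little effect on affinity, so check binding by anisotropy on spun samples. Reanalyse your existing scans first, and sort the results by prep, as this may reveal the cause for free.

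Acyl-CoAs also hydrolyse, and the long chains stick to plastic and form micelles. Store single-use stocks at pH 5 to 6 and -80 °C, check their concentration by absorbance at 260 nm, and dilute freshly in low-binding tubes. Incubate in a 25 °C block, and check once that 25 and 50 minutes agree.

Run one reference compound every day. If everything drifts with it, suspect protein or temperature, whereas independent drift points to the stocks. Three independent runs of 8 to 10 concentrations should then suffice. Report geometric means with confidence intervals, plus potency relative to the reference, which cancels shared variation. Twofold is fairly ordinary for EMSA, so you are already close.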